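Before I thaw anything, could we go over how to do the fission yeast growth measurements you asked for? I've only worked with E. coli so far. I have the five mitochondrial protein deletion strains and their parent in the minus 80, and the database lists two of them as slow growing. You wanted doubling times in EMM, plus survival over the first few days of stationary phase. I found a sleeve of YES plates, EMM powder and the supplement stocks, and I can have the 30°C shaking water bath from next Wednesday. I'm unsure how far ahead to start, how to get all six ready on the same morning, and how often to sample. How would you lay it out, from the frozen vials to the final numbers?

Start this Friday by streaking all six on YES, scraping the frozen stocks without thawing them. At 30°C, allow three days for colonies and five or so for the slow strains. Check the genotypes and make one batch of EMM with the required supplements, usually 225 mg/L each, checking whether the powder includes glucose.

On Wednesday morning, start three separate colonies per strain in 5 mL EMM. On Thursday, measure OD600 twice for a rough growth rate, then dilute into 25 mL in 125 mL flasks, aiming for 0.1 on Friday morning. To get everything ready together, divide that target by two for each expected doubling. The parent takes roughly three hours, so 18 hours ahead means about 0.002, while a strain taking six hours needs about 0.013. A second flask at threefold higher density is good insurance. If space is tight, run one replicate of all six on three occasions.

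On Friday, read hourly for eight to ten hours, or every two hours for slow strains, continuing longer if needed to cover two to three doublings. Vortex samples because pombe settles quickly, and dilute anything above 0.5. Fit ln(OD) against time over the straight portion, usually 0.1 to 0.8. Doubling time is ln(2) divided by the slope.

Keep those flasks shaking, top up the bath, and define day zero for each when its OD levels off, usually a day or two later, so expect weekend sampling. On days zero, one, two, three and five, plate serial dilutions on YES in duplicate. Start with 100 µL of the 10,000-fold and 100,000-fold dilutions, diluting less as survival falls. You'll need far more than one sleeve, so pour ahead, or count 10 µL spots to save plates.

Count after four to six days and express survival relative to each culture's day zero. Report both measurements as the mean and SD of the three biological replicates.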